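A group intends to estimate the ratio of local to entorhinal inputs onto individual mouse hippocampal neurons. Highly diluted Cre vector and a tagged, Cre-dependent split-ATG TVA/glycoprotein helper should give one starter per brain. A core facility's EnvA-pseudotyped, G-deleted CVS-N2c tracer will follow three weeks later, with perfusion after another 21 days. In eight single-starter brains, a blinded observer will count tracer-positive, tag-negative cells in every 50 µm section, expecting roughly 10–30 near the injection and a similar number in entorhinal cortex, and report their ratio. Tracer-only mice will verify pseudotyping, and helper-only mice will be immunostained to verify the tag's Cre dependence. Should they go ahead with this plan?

With only 10–30 local cells expected per brain, a handful of false inputs would shift the ratio substantially. Counting every section removes sampling error, blinding limits observer bias, and distinct starters in eight brains provide replication. The main question is whether a tracer-positive, tag-negative cell must have received virus across a synapse.

Contaminating tracer that enters cells without TVA would break that inference, but the tracer-only mice test for it. A second route is Cre-independent expression of TVA from the helper. The split-ATG design reduces this by separating the start codon from the inverted coding sequence, although it does not exclude rare genomes that recombined during plasmid or vector production. Since only the Cre vector is highly diluted, many neurons around the injection will carry helper. Very little TVA is needed for EnvA-mediated entry, potentially much less than is needed for a visible tag. Such cells would be infected directly and then scored as inputs.

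Neither control measures this route. Tracer-only mice have no TVA, and helper-only mice are assessed by immunostaining, which can be negative while functional receptor is present. The resulting error would also be directional: direct infection would concentrate near the injection, inflating the local count while leaving the entorhinal count largely unaffected. It would recur across brains, so agreement among all eight would offer no reassurance. The leak may prove negligible with this helper, but the plan cannot establish that, and it would take about six weeks per cohort to generate the ambiguous counts.

The group should first give a few mice helper and then tracer, without Cre, using the same batches, doses, intervals and counting procedure. If these brains contain essentially no labelled cells, the study can proceed as designed. If they contain more than an occasional cell, the helper dose should be lowered or a lower-affinity TVA used, and the control repeated until background is small relative to ten cells, before the eight experimental brains are committed.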